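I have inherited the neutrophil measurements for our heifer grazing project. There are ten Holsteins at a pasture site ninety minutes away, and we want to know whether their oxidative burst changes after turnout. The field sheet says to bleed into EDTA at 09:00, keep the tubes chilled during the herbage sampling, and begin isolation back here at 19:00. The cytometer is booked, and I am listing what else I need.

I need a courier most of all. Chilling will not stop neutrophils entering apoptosis over ten hours, and switching to ACD would not help. About a fifth may be dead or dying by six hours, and a third or more apoptotic by twelve, so weak burst could simply reflect storage. I will start isolation by noon, three hours after the first bleed. Taking off 90 minutes for driving and 40 for packing, handover and slack leaves 50 minutes for bleeding. That limit has thin support, so I will first compare viability in paired fresh and three-hour tubes.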